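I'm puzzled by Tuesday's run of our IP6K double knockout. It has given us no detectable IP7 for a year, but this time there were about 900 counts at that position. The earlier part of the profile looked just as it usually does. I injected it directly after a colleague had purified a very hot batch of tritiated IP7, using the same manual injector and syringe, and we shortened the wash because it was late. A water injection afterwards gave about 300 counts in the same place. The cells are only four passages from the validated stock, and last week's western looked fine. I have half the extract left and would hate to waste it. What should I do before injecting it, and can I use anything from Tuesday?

That's almost certainly carryover, given the same peak in your water injection. Keep the extract frozen while you clean up.

- Use a fresh syringe. Flush the needle port, loop and valve in both positions with high salt buffer, then water.
- Give the column a full high salt wash and equilibrate it again.
- Run unlabeled extract or IP6 through the full gradient, since either can dislodge counts that water misses. Inject your sample once the IP7 window is at background.

If counts persist, run a gradient bypassing the injector. A clean result points to the loop or rotor seal needing replacement; otherwise, change the guard and rewash.

Tuesday's earlier peaks are usable wherever the blank was clean, but check IP6, which often contaminates IP7 preps. Exclude the IP7 value rather than subtracting 300, because carryover declines between injections.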